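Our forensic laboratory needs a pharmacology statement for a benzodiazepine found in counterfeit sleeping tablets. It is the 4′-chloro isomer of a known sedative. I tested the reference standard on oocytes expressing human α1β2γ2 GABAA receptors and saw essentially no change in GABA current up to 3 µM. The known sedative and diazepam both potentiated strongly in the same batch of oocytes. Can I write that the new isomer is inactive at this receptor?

You first need to see what the isomer does while the classical benzodiazepine site is blocked. A 4′-chloro compound may potentiate there and inhibit elsewhere by a similar amount. Your positive controls show that the assay detects potentiation, but they cannot exclude that balance.

Record paired curves from about 1 to 3000 nM, one with 3 µM flumazenil throughout and one without. Cover the entire range, since a flat curve offers no EC50 to guide a spot check. Work near the GABA EC10, and apply the isomer and flumazenil ahead of GABA. Include a control showing that flumazenil removes diazepam's enhancement, and replace any oocyte that does not recover on washing.

Express the first curve as A = I(GABA + isomer) / I(GABA). Express the second as B = I(GABA + flumazenil + isomer) / I(GABA + flumazenil). That denominator accounts for any effect of flumazenil itself. Correct both with time-matched control recordings so that fading currents are not counted as drug effects.

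Now look for B dropping below 1. Accept the drop if, across at least four independent experiments, it follows concentration and the plateau's confidence interval excludes 1. With A still flat, your statement becomes "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."

If B is flat too, state that no modulation was detectable under these conditions, and then use diazepam competition to look for silent occupancy. Keep that order, because a separate inhibitory action would lower the diazepam response and could pass for antagonism.

The cancellation explanation has only a small evidence base at this one subtype, and the inhibitory site has not been identified. For independent support, try receptors with no functional benzodiazepine site, where the isomer should inhibit unaided. Whichever result you get, say that these recordings do not establish its effects or safety in people.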